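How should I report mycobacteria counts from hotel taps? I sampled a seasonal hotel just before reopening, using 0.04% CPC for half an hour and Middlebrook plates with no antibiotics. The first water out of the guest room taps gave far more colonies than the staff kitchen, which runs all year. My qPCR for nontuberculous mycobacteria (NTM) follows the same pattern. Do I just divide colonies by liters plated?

That gives only a presumptive count. In bacteria-laden water, CPC leaves many competitors alive. Guest room colonies might be below 10% NTM even if the kitchen's exceed 75%. Idle plumbing can boost both populations, so qPCR can't confirm your colonies. Heterotrophic plate counts warn you better, with thousands per mL a rough, unvalidated signal.

Randomly choose at least a tenth of each sample's colonies for MALDI-TOF, using bead beating and a mycobacterial library. Report presumptive CFU/L × (confirmed NTM ÷ isolates analyzed) beside the original. If that's low despite strong qPCR, mark the culture compromised.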